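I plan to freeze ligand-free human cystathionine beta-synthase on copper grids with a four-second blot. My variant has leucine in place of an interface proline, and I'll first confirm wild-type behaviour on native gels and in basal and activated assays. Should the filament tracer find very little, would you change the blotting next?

You'd be expecting a final assembly on evidence that an earlier stage can also supply, and such evidence overcounts completion. With the DNA-encircling protein cohesin, a loading intermediate survives the cold washes meant to select finished complexes, inflating the apparent loading.

Your earlier stage is the dimer, which catalyses and responds to activator unaided. Even with normal gels, a variant like yours can appear almost entirely as dimers, so you might reject good grids as empty.

Before changing the blot, pick single particles with a dimer-sized blob and inspect reference-free classes, without helical symmetry. Given the proline's location, I'd do that from the outset, especially if the variant unfolds at a lower temperature than wild type. Confirm any absence of filaments against wild type frozen at equal concentration in the same buffer.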